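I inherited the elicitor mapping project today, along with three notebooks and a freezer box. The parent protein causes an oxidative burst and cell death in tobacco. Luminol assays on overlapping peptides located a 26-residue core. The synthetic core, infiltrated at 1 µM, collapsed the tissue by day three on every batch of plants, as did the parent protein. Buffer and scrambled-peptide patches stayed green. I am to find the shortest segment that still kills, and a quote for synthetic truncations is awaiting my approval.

The core already kills as a free peptide, and it does so reliably at the same concentration as the parent. That settles which format I should use.

I would hesitate if it gave a burst but left the leaf alive. Such a segment can still kill when purified on a carrier such as His-tagged maltose-binding protein, so I would then map death with fusions. Here the free format plainly supports death, and cloning a fusion series would add work without fixing any problem. I will approve the quote and proceed as follows.

1. I will shorten the core from each end separately, two residues at a time, and check the supplier's purity and mass data for each peptide.

2. I will make the stocks using net peptide content and infiltrate everything at 1 µM in the same buffer. That dose is already known to work for the starting material.

3. Each leaf will carry the 26-mer as a positive control, with buffer and scrambled peptide as negatives. I will rotate the positions so that no peptide always occupies the same part of the blade.

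4. I will score collapse from day two to day five in three independent experiments. A truncation counts as negative under these conditions when it repeatedly resembles the negative controls while the 26-mer kills.

5. Near each boundary I will move in single residues. Then I will test a peptide trimmed at both ends, since two deletions that are tolerated separately may fail together.

6. I will run the same peptides with luminol and scan the shortest lethal one with alanine substitutions in both assays. Shared essential residues would support one epitope, and I will check that inactivating changes also remove both responses from the parent.

My report will give the shortest free peptide that kills tobacco tissue at 1 µM. I will list the burst minimum separately, since its ends may differ.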